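Counting actin cups in Hydra is meant to tell you how much fluid the cells are swallowing, since a cup closes to make a vesicle. Give intact animals gadolinium and you see far more cups, but no detectable gain in dye-filled vesicles. Perhaps the cups abort, or perhaps poor acidification hides the dye. Nobody knows yet.

What carries over to other fields is that counting beginnings doesn't tell you how many endings you'll get. Now come with me to the glasshouse.

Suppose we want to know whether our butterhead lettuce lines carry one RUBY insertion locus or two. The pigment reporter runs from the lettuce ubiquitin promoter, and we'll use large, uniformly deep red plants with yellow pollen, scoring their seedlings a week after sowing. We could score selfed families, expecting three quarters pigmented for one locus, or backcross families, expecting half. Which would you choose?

Selfing sounds like less work. But our confidence in it comes from seeing a structure whose task still lies ahead, and any failure further along makes that confidence excessive. The pollen grain is our cup, and the seed is our vesicle. We could wait out the whole flowering season and have no family to score.

Hydra can't tell you what fails in lettuce, so you need a fact. These deep red plants set only about 0–50 selfed seeds, for all their vigour. They appear to be male sterile, which means that here we can bypass the faulty step.

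So backcross, with the red plant as mother. Stagger your wild-type sowings, wipe their pollen onto the red plants' stigmas from the very first flower, and harvest the tagged heads a fortnight later. Aim for 40–50 progeny per line, enough to tell one half pigmented from the three quarters that two unlinked loci would give.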